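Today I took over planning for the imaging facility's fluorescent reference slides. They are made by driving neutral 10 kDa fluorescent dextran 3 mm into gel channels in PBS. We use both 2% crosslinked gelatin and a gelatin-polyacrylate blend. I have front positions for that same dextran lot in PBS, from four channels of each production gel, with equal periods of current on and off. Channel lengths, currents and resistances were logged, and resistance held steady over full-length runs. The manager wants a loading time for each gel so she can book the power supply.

The first thing to settle is whether the molecule that was tracked matches the one being loaded. It does, since both are the same lot of 10 kDa dextran, in the same gels and buffer. I can use the existing measurements directly.

Trouble arises when one size stands in for another. Between a few kDa and about 70 kDa, mobility can drop by around half in 2% gelatin and rise by around half in a polyacrylate blend, so even the ratio between gels can be threefold off. That pattern isn't consistent across labs, and anyone changing sizes should check by running the new size in both gels. My calculation involves no such change, so a size series would add nothing to the booking.

I'll proceed in the usual way.

1. For each channel, I'll obtain the field from E = IR/L, where I is current, R is resistance and L is length. Each gel needs its own resistance because the recipes conduct differently.
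2. I'll fit front position against time for the on and off periods. The off period supplies my estimate of diffusion.
3. I'll compute apparent mobility as μ = (v_on − v_off)/E, then take the mean and spread of the four channels for each gel.
4. I'll work out the field at the production current and estimate loading time as t = 0.003 m/(μE), with μ in m²/(V·s) and E in V/m. Diffusion will also broaden the front somewhat.
5. I'll allow enough time in each booking for the slower channels. The steady resistance gives me no reason to adjust for a drifting field.

The manager will get two loading times, labeled with the dextran, gel, buffer and current they apply to. Whether the dextran keeps pace with the water doesn't affect them, because its own movement is what we measured and what we need.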